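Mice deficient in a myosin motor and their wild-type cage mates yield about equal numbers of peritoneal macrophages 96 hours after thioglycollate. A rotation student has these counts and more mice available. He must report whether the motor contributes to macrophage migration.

Do equal yields establish normal migration?

No. Reduced entry and reduced exit could cancel, a plausible though unproven way for defects to stay hidden.

Which animal experiment should follow?

On day 4, he should randomize both genotypes to intraperitoneal LPS or vehicle and count lavage macrophages after four hours. If wild-type numbers clearly decline, a larger LPS/vehicle ratio in mutants suggests impaired departure.

Can he stop if those ratios match?

No. He should always compare basal and MCP-1-stimulated transwell crossing, using cells unexposed to LPS, because lavage measures movement only indirectly.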